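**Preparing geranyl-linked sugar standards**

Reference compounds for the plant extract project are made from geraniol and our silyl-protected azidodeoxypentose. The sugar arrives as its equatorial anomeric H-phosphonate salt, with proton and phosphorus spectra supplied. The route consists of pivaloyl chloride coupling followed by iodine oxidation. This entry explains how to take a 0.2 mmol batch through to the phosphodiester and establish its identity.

1. Keep pyridine out of every solution. Although standard for this route, it can substitute for activated anomeric phosphorus and yield considerable N-glycosyl pyridinium salt. Sterically shielded 2,6-lutidine resists this reaction. The extent of the problem with equatorial anomers is uncertain.
2. Dry the salt by toluene co-evaporation and overnight vacuum, then stir it for ten minutes with geraniol (1.0 mmol) in anhydrous lutidine (2 mL).
3. Introduce pivaloyl chloride (0.5 mmol) dropwise at room temperature. The modest charge and small volume are meant to limit pivaloyl by-products with allylic alcohols.
4. Let ³¹P NMR decide the endpoint, since coupling takes nearly a day in this solvent.
5. Add iodine (0.3 mmol) in 50:1 lutidine/water (2 mL) at 0 °C and stir for an hour. Pyridine here would bring back the displacement risk.
6. Destroy excess iodine with thiosulfate in triethylammonium bicarbonate, extract with chloroform and chromatograph with 0–10% methanol in chloroform plus 1% triethylamine. Wash with the buffer to secure the stable salt, anticipating 25–45% yield.
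7. Verify the linkage in CDCl₃ by a phosphorus resonance around −2 ppm and anomeric proton–phosphorus splitting of 6–7.5 Hz.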